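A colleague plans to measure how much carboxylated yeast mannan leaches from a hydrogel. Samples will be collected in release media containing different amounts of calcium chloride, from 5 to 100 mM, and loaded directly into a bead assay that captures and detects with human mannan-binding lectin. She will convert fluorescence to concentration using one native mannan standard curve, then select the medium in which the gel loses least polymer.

The samples are carboxylated, the standard is not, and calcium varies between samples. Carboxylated mannan gives less signal than native, so her curve will underestimate release. Raising calcium chloride from 5 mM to 30 or 100 mM increases only the carboxylated signal, so equal leaching could look worse in calcium-rich media. The gap never fully closes across these levels.

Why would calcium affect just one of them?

That is unsettled. Carboxylates may interact with calcium in a way that hinders recognition, or added salt may screen charge or reshape the polymer. The remaining gap is unexplained too, and high calcium cannot be assumed to reveal true binding.

She should titrate known amounts of both polymers below saturation at 5, 30 and 100 mM and any other level she uses. Each level needs its own blanks and must persist through capture, washing and detection. She should report all the curves, since the effect's size needs measuring for her material.

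I would approve selecting a medium only once each sample is read against the carboxylated polymer's curve in its matching buffer.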